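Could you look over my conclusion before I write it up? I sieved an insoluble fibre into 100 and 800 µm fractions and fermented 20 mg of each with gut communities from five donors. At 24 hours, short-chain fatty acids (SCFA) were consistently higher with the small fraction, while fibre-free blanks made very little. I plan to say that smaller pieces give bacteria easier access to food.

Add an inert particle series first, since your blanks lack both the food and the particles. Non-nutritive solids can lift SCFA modestly, especially when fine, even in day-long cultures containing 5% glucose.

Set up washed 100 and 800 µm beads at several loads from 0 to 500 mg per 2 mL. Supply equal glucose throughout so that there is something to ferment, and reuse your five donors. Within donors, compare the fine-minus-coarse gap for beads and fibre at similar surface area. Labs disagree about this effect, so let your own measurement decide whether to qualify your conclusion.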